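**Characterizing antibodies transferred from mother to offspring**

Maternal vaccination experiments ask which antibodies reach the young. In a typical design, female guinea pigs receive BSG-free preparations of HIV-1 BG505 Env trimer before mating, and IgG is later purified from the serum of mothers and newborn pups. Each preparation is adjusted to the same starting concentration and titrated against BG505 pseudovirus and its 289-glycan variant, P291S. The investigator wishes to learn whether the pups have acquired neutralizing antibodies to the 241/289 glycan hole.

A mutation that adds a glycan can disrupt more than one epitope. In BG505, P291S blocks both hole antibodies and antibodies to the adjoining C3/V4 site. A mother and pup may thus both lose all activity against it without either carrying hole antibodies. Such misassignment is possible, but the evidence is too sparse to give its frequency. The following procedure checks for it.

First, assay the parent together with three individual knock-ins: S241N, P291S and T465N. Add variants that each lack one glycan at 339, 363 or 392, and variants changed at 357–360 or 396. Small neonatal samples should go first to the parent, the knock-ins, 339 and 357–360.

Second, validate the panel. Reference hole antibodies should neutralize most C3/V4 variants, while a broadly neutralizing antibody reveals any global change in sensitivity.

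Third, express each result as 100 × mutant ID50 / parent ID50. Values below 50% indicate loss, although nearly twofold replicate variation calls for a lower cutoff.

Fourth, and most importantly, interpret the losses in combination.

| Pattern | Supported assignment |
|---|---|
| S241N escapes, and C3/V4 variants largely do not. | Glycan hole |
| Only changes at 357–360 or 396 escape. | C3-region |
| C3-region loss accompanies dependence on 339/392, and S241N is tolerated. | Guinea pig-type C3/V4, even with P291S escape |
| C3-region loss accompanies T465N loss, and the other knock-ins are largely tolerated. | C3/465 |
| S241N and C3/V4 variants both escape. | Possible mixture, scored separately |
| Only P291S escapes. | Unresolved |

These assignments have limits. S241N can also block fusion-peptide antibodies. T465N impairs some V1 and interface antibodies, and its effect on guinea pig C3/V4 antibodies is untested.

Finally, confirm the important calls. A true glycan requirement produces escape whether the site's asparagine or its serine or threonine is replaced. Where maternal monoclonals are available, compare their negative-stain Fab–trimer footprints with those of reference antibodies.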